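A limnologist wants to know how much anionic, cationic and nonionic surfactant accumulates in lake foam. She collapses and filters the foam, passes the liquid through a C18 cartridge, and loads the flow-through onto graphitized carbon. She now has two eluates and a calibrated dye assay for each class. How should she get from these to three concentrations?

Each cartridge retains a different mixture: C18 mainly holds anionics and nonionics, while carbon mainly holds cationics and nonionics. Dye response depends on that mixture, because anionics mask cationics and cationics inflate nonionic readings. Pooling reunites the interfering classes, so amounts add but absorbances need not. The addition must therefore follow the measurement.

Dry and redissolve each eluate separately. Since separation is incomplete, run all three assays on both. For each class, the extracts contain C₁V₁ and C₂V₂, their blank-corrected concentrations times their redissolved volumes. The original liquid's concentration is then estimated as (C₁V₁ + C₂V₂)/V_sample.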